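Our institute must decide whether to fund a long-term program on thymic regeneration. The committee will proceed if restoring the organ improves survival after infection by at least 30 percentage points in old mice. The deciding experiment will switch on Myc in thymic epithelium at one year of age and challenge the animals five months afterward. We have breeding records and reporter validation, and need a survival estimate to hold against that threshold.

Suppose regrowth adds D to survival and occurs in a fraction p. The genotype difference is then pD + (1 − p) × 0 = pD. Provisionally, p is about one third, so even a 60-point benefit would appear as 20 and lose the funding.

Estimating D therefore requires identifying responders. Reporters mark nonresponders equally, and infection shrinks the thymus before necropsy. Hence, classify by ultrasound before challenge, using a cutoff calibrated against thymic cell counts. Induce at least 3n mice for n responders, checking p as you scan. Estimate D by comparing enlarged animals separately with unenlarged transgenics and controls.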